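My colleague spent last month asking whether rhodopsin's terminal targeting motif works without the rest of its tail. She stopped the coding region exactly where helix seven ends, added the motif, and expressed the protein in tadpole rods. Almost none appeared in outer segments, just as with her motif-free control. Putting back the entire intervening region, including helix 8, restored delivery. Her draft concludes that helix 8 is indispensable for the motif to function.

The conclusion is premature. Her add-back restored both helix 8 and the basic residue bordering helix seven. Losing that residue may leave the transmembrane helix poorly seated and the protein held in the endoplasmic reticulum, even with an active motif.

She should add only the native basic residue to both existing truncations and compare all four. If residue and motif together give even partial delivery, while neither does alone, export does not strictly require helix 8. Claiming specific targeting would also require exceeding an untargeted membrane reference. Meanwhile, the draft should call sufficiency unresolved and mention the missing residue.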